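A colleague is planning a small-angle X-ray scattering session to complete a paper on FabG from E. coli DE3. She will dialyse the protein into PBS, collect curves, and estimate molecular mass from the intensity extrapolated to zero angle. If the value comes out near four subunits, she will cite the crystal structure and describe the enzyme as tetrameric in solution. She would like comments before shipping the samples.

Forward scattering pools the contributions of every particle in the beam, and converting it to mass depends on concentration and calibration. It yields one number even for a mixture. For unreduced DE3 FabG, that number suggests roughly a tetramer, as size exclusion does, yet the protein is mostly hexamer. Her acceptance test would therefore pass the wrong answer.

Before shipping, she should check her sequence for Cys167, which is needed for the disulfide that the hexamer depends on. She should also run 10 µg on SDS-PAGE with and without β-mercaptoethanol and look for a higher band that reduction eliminates.

The assignment itself should rest on species masses. I recommend mass photometry at about 100 nM and native mass spectrometry over 0.15–40 µM, both with and without DTT.

She should then fit the entire scattering curve as a mixture, allowing assemblies missing from the crystal. The crystal tetramer fits this protein poorly, while a largely hexameric mixture fits well, though that does not establish how the chains are arranged. Keep the session, and replace the zero-angle criterion with these measurements.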